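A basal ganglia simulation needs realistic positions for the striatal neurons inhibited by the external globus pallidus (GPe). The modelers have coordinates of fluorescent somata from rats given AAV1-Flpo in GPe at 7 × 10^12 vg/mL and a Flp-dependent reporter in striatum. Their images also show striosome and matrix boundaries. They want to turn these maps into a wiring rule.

Each soma acquired Flpo either across a synapse or backward through its axon. The first route should follow GPe terminals, which favor matrix. The second should follow retrograde FluoroGold, which labels both compartments evenly.

Map both references and calculate matrix/(matrix + striosome) over equal areas. With viral fraction V, tracer fraction T and retrograde share r, striosomal labeling requires r(1 − T) ≤ 1 − V. Thus r ≤ (1 − V)/(1 − T), assuming tracer-like uptake and unbiased reporting.

Recipients apparently predominate here despite the massive opposing projection. Because results differ among laboratories, confirm terminal-like labeling and a small bound before fitting any wiring rule.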